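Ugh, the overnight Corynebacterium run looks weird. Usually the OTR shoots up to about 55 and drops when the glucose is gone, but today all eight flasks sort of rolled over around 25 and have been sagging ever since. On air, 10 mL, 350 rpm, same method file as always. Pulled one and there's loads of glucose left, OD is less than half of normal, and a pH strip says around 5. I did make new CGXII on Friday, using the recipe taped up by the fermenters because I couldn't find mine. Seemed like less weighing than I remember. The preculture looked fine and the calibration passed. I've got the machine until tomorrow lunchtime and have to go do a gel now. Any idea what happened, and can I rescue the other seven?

You most likely made the fermenter version of CGXII, which usually omits MOPS, and often urea, because the controller holds the pH. In flasks, ammonium uptake then acidifies the medium until growth stalls. That fits pH 5, the leftover glucose and the shorter weighing session. Check the taped recipe for 42 g/L MOPS and 5 g/L urea.

The cells will probably recover, but the seven curves won't be comparable with your normal runs, so I'd restart today.

- Before the gel, start a fresh preculture if yesterday's is gone. If you still have it, using that is your best chance of finishing by lunchtime.
- Afterwards, make CGXII with MOPS and urea, adjusted to pH 7.0. If those are the only omissions, it's quicker to add 4.2 g MOPS and 0.5 g urea, as needed, per 100 mL of Friday's batch, adjust with KOH or NaOH, and filter sterilise. That dilutes it slightly, so make it fresh for a strict comparison.
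- Count back from lunchtime when inoculating. Doubling the starting OD saves a little under two hours.

If you just need biomass, or can't restart, add 2 mL of sterile 1 M MOPS at about pH 7.2 to each flask, plus 0.25 mL of filter-sterilised 200 g/L urea if it was omitted. Check a drop on a strip, bring it to about 7 with dilute NaOH if necessary, and update the fill volume. Base alone won't hold for long.

It's worth treating one flask that way while the gel runs, since a rising OTR over the next few hours would confirm the diagnosis. If the recipe already includes both ingredients, measure the pH of the unused medium and compare the rest against a trusted flask recipe, especially biotin, iron and protocatechuate. Borrowing a colleague's working batch would then be your safest option for tonight.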